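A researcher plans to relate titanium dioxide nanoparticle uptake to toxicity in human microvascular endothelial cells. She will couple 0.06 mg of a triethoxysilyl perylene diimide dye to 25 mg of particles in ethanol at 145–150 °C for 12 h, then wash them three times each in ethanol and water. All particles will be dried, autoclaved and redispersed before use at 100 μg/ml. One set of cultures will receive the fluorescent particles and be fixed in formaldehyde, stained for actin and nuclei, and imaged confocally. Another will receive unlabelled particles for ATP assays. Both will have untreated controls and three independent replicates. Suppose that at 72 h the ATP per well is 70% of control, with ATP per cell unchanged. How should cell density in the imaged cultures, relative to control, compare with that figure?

We can write ATP per well as cell number times ATP per cell. With the second term unchanged, the assay wells contain 70% as many cells as controls. Carrying that over to the images requires the two particle preparations to behave alike.

Could the dye change their effect on the cells? We have at most 0.24% dye by mass. Assuming roughly 50 m²/g of surface, that is about one molecule per 25 nm², covering only a few percent. It is covalently attached and well washed, and both preparations are autoclaved and then become coated with medium proteins. Erasing or doubling a 30% deficit would take a substantial change in dose or reactivity, which is unlikely from so little label.

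Could fixation and washing strip away cells that contributed ATP? Dying cells might detach, but they contribute little ATP, and healthy endothelial cells adhere well, so we expect little discrepancy.

We should therefore see about 70% of control density, counted as nuclei per area at 72 hours with matched seeding and particle dose per area. That agreement would not tell us whether the deficit arose from slower proliferation or cell loss.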